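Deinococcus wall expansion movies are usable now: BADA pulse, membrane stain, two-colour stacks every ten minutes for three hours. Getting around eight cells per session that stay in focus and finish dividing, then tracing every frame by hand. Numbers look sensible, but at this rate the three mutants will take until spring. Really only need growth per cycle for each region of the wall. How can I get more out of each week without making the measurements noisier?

Stop tracing every frame. Net growth per cycle needs only each region's size at the start and end, plus the frame where a septum splits and becomes outer wall. Use the other frames just to track identity and pick those moments, which cuts 19 tracings to three or four. Check this first by recalculating from those frames in your existing data and comparing the means and scatter. If endpoints are noisier, add a neighbouring frame at each end.

Then raise the yield per session. Visit 6 to 10 positions per interval with hardware autofocus, let the pad equilibrate for 20 to 30 minutes, and add a little margin to the stacks. Three hours barely exceeds one cycle, so extending to four or five should capture many more complete ones, provided bleaching and cycle times hold up (two-laser imaging can arrest growth). Put wild type and mutants on neighbouring pads, and aim for three independent days per strain.

If population averages will do, BADA pulse-chase snapshots are faster still. In D. radiodurans, a 30-minute pulse leaves septa essentially dark, so the old septum stays recognisable once exposed. Confirm that in each strain. Image after washing and after one doubling in the incubator, segment the membrane channel with Cellpose, and pick newly separated pairs. Compare one starting cell's green wall and dark septum with the green and dark lengths around a daughter pair, excluding its new septum. That gives hundreds of cells, but validate it against your movies. Either way, record how many cells fail to divide, since measuring only the finishers could hide a mutant's phenotype.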